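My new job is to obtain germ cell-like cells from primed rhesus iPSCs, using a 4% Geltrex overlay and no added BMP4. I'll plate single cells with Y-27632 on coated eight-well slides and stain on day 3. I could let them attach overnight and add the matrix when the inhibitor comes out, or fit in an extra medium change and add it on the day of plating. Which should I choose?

The first is gentler and saves matrix. But it ties together two unrelated events, so that the end of a survival treatment dictates the start of differentiation. Whenever cells commit early, a start time inherited in that way may end up choosing their lineage for me.

In human cultures it does. An overlay about 2 hours after seeding gives mixed cysts with amnion-like and germ cell-like cells, and one at 24 hours gives epiblast-like or amniotic cysts with the germ cell-like cells missing. Since the mechanism is unknown, I can't deduce that monkey cells keep the same clock. Still, they're primed primate cells receiving the same cue, which is enough for suspicion. If I tried only the overnight route, I might get handsome cysts and wrongly report that the method fails in rhesus.

I'll make the same-day route my default. After seeding at 30,000 cells/cm², I'll wait 2 hours and gently add medium with cold-mixed 4% Geltrex. That overlay must contain 10 µM Y-27632, so the cells still get their full day of protection. At 24 hours from seeding, I'll move to inhibitor-free overlay, renewed daily.

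Two hours isn't a proven optimum even in human cells, so my first slides will also carry 12-hour and 24-hour starts. I'll keep whichever gives the largest share of cells co-stained for TFAP2C, SOX17 and NANOG on day 3.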